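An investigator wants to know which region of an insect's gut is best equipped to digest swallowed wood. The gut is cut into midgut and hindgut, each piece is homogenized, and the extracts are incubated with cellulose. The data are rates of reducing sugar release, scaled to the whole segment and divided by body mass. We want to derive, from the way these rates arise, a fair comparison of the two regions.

Ranking these rates directly credits wall enzymes with attacking wood they probably never touch. Each rate is T = L + W, where L comes from the luminal contents and W from the wall. Defining the luminal share as f = L/T gives:

L(midgut)/L(hindgut) = [T(midgut)/T(hindgut)] × [f(midgut)/f(hindgut)].

Whole segments therefore give the right ratio only when the shares match. If the midgut's share were a quarter of the hindgut's, an apparent twofold lead would become a twofold deficit. Shares vary among species, so rinse out each region's contents, particles included, before homogenizing. Assay contents and wall separately, and compare L.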